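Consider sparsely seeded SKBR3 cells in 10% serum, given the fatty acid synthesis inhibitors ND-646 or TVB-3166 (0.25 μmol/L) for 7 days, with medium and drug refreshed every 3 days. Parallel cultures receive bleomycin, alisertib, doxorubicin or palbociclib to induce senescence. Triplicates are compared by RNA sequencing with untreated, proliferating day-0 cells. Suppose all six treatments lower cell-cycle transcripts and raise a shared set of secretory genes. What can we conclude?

Let's first check whether a week in culture could produce this by itself. SKBR3 cells double roughly every two to three days, giving at most about five- to tenfold expansion, which sparse seeding accommodates, and inhibited cells will expand less. Roughly 100,000 cells per millilitre, each using a few picomoles of glucose daily, consume 1–2 mM between feeds, against about 10–25 mM in typical media. We also feed on day 6, just before harvest. Starvation or crowding would need much higher densities, so proliferating day-0 cells are a reasonable reference.

Could serum lipids bypass the inhibitors? Ten percent serum supplies roughly tens of micromolar fatty acid, mostly esterified, which may soften their effect. However, SKBR3 cells rely heavily on their own synthesis, and both replenished drugs are dosed above their nanomolar enzyme potencies. Similar responses to an acetyl-CoA carboxylase inhibitor and a fatty acid synthase inhibitor also favour an effect on that pathway.

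We can conclude that inhibiting fatty acid synthesis produces a senescence-like transcriptional programme, with reduced proliferation transcripts and secretory genes shared with four established inducers. Culture age is an unlikely explanation. To establish senescence itself, we would still show persistent arrest after washout and confirm secretion at the protein level.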